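A large change in one component looks small once unchanged components are counted with it. An enzyme may remodel the few protein complexes it touches, yet a sample of all the complexes shows nothing, because the untouched ones swamp the signal. Biochemists therefore isolate the enzyme with its passengers.

Likewise, bacteria in a well grow both at the waterline and on the floor. Oxygen-free respiration may thicken mainly the floor film, so dissolving the stain from both together can bury the response under a heavy waterline ring.

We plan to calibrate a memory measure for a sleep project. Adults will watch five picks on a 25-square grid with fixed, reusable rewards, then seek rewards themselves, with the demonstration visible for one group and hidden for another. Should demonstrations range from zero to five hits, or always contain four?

A group score also merges parts that may respond differently, making a concentrated change seem mild and widespread. Here the responsive fraction is a minority who, once the demonstration is hidden, reproduce it whole, misses included. Averaging disguises their accurate recall of locations as general forgetting. They can't be isolated beforehand, so choose the full range: poor demonstrations expose them best.

1. Balance demonstration quality across groups.
2. Flag exact copies, excluding all-hit trials.
3. Classify anyone copying on at least half of eligible trials.
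4. Report the gap with and without these people before calling it a memory cost.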